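A faint band beside a relative's strong one suggests a protein that is inherently poorly expressed, especially when both came from the same plasmid vector. Yet another vector can erase the gap, possibly because its untranslated leader suits the weaker gene better. Any common background may restrict one candidate more than another.

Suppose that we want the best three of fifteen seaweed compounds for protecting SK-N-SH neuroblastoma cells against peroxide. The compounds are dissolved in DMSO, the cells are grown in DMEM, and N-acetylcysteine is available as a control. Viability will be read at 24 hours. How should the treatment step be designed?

Here the common background is the medium. Merely lowering the serum in DMEM might leave a strong protectant at the bottom of the list. In SH-SY5Y, a line derived from SK-N-SH, DMEM with 1% serum can mask protection that needs no pretreatment in Neurobasal. N-acetylcysteine is effective in both, so it cannot certify either. The cause is unknown, and the parent line may differ.

We therefore compare low-serum DMEM with serum-free Neurobasal-A plus 0.4% antioxidant-free B27, changing both a day before treatment. We titrate peroxide to similar damage, add the compounds with it, and calculate protection against each medium's own controls. If the rankings differ, we carry forward the leaders from each and report the medium with every result.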